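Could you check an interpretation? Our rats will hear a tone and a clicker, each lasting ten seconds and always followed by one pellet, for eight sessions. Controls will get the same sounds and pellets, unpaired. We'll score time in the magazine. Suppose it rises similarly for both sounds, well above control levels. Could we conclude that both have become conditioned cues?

General excitement about food would be most people's worry, but your unpaired controls cover that. Your plan does rest on one readout of a behaviour with several forms, and such readouts can make an unrecognised form look absent. With a rewarded and an unrewarded cue, matching times can conceal a rat that distinguishes them by entering sooner or more often. That is when you'd add entries, latency and a composite fitted to each rat.

For reward discrimination to be hidden, though, the cues must predict different things. Both of yours always deliver one pellet, so there is no such discrimination to miss. Score time as planned, compare each sound with the unpaired controls, and conclude that both evoke conditioned approach.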